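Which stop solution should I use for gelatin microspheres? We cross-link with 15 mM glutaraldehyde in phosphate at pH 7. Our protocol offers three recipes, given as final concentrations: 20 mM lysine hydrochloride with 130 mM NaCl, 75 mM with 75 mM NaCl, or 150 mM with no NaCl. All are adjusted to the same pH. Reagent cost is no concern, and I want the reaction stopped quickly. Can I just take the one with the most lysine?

Yes, use the 150 mM recipe.

The time to hesitate over a large excess is when raising lysine hydrochloride also raises total salt. That happens if you simply add more powder to the same buffer, since each mole brings a mole of chloride. The extra salt can slow color formation enough for a moderate dose to outrun a large one, and you would then want time courses and a salt-matched control.

Add up your recipes, though: 20 + 130, 75 + 75 and 150 + 0 all give 150 mM chloride. Near neutral pH, lysine carries about one net positive charge, so it replaces sodium while the nominal ionic strength stays essentially constant. Choosing the strongest recipe gives you more amine with no additional salt, and the ordinary expectation that more reactant works faster is reasonable.

Mix it in promptly, allow the protocol's full incubation and wash the microspheres. No quench is instantaneous, so make the usual check that their size and firmness remain stable afterward.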